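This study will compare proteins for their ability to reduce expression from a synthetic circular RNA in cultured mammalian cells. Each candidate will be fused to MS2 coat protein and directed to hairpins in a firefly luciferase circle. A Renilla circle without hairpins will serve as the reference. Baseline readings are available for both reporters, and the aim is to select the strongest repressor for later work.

Candidates will be ranked by measured activity, beginning with CNOT7 and DCP1A. Neither needs a cap or tail on the target to reduce output roughly tenfold, whereas relying on YTHDF2 risks less than twofold repression, its approximate effect on plasmid-derived circles. Catalytic role will not determine inclusion, since inactive CNOT7 remains repressive and DCP2 cannot stand in for DCP1A. The score will be the 48-hour firefly/Renilla ratio divided by that for a neutral fusion. Because supporting evidence is limited, we will verify hairpin dependence and steady Renilla in our cells.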